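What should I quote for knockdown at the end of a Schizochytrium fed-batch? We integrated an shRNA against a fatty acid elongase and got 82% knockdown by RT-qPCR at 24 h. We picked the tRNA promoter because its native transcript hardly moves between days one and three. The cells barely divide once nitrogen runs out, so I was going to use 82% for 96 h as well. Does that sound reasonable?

I would quote roughly 62–68%, as an estimate. In this host, shRNA knockdown generally weakens during fermentation even when the promoter looks steady. You can't rely on slow division or long-lived silencing complexes to maintain it.

Start by checking your strain for an RNA-dependent RNA polymerase (RdRP), which amplifies silencing. Ordinary Schizochytrium lacks one, and that is a plausible, though unproven, reason for the decline. Without a native or introduced copy, expect fading.

If you can, measure it. Sample three independent transformants and the parent at about 24, 60 and 96 h. Calculate K(t) = 1 − R_shRNA(t)/R_parent(t), where R is normalised target mRNA. Repeating the 24 h assay over several passages won't answer this question, because the cultures are always the same age.

Until then, the most important thing is to lower your central prediction. Adding an RdRP recovers something like 20% at 96 h. If that means percentage points and roughly matches the loss, K(96) ≈ 0.82 − 0.20 = 0.62. If it is relative, K(96) ≈ 0.82/1.2 ≈ 0.68. The second form also avoids negative answers for weak hairpins.

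Next, see whether your conclusions survive losses of 5–35 points, which for you means 47–77% knockdown. That range is subjective. In any flux model, let elongase capacity climb back over time. If your decision changes across the range, get the late measurement before committing.

Should you need sustained repression, compare your construct with and without an added RdRP, such as the fission yeast enzyme, throughout the run. To tune its depth, cross several promoter strengths with several target positions and rank them during production. Promoter strength usually gives the wider range.

Trust the downward direction more than my numbers. The discount has a narrow basis and isn't fitted to a decay curve, and some constructs stay strong. Don't reuse it for another species, an RdRP-carrying strain or CRISPR interference without a time course.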